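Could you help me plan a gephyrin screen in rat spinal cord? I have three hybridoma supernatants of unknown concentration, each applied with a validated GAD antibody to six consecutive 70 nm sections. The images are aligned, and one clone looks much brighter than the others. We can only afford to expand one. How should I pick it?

The spots in your images reflect both where a clone binds and how much antibody was present. With the detection below, diluting a good antibody removes synaptic and other spots roughly in proportion. Counts can fall severalfold while the synaptic share barely moves, so choosing by brightness or counts could simply reward the richest supernatant.

Transform each channel to Φ((intensity − mean)/SD), using its own statistics and the standard normal cumulative distribution Φ. Multiply these probabilities across 0.2 × 0.2 µm, requiring signal on two successive sections. Combine gephyrin with GAD within 0.6 µm. Try a cutoff of 0.9, check it by eye, and keep it for all clones.

Rank mainly by detected synapses divided by gephyrin puncta, breaking ties by synapses per µm³. Then titrate the winner, picking a dilution that maintains synapses per µm³.

This rests on limited mouse cortex evidence and may fail for poor antibodies, so dilute and retest, especially if the bright clone scores badly. Even a high score cannot exclude cross-reactivity.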